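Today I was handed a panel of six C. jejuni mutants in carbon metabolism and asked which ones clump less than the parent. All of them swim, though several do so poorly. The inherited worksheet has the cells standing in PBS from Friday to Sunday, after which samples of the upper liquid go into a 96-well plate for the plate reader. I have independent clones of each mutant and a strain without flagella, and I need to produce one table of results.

Since they all swim, any flagellar defects will be partial. That makes PBS my biggest worry, as partly impaired cells can settle in it just like the parent. The plate reader can only report a difference that has developed in the tube. Switching to plain Mueller-Hinton (MH) broth might not help either, so my main condition will be MH with 0.002% Tween-20. The weekend schedule also has to change, because two days lets slow strains catch up.

I'll harvest overnight MH plates into MH broth, taking the parent, the aflagellate strain and three clones per mutant in case of phase variation. Each gets three glass tubes with 5 mL at an OD600 of 1.0, including 10 µL of 1% Tween-20. I'll keep the settling in glass because I don't know how it would behave in plastic wells.

At time zero I'll remove the top 1 mL and load equal volumes into wells, with matching medium as the blank. The remaining 4 mL will stand untouched in air at room temperature. I'll sample the same way at 24 hours, my main endpoint, and at 48. My table will show 100 × (initial OD − later OD) / initial OD. With constant well volumes, path length cancels.

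I'm looking for values between the parent and the aflagellate strain. A wide gap between those two won't prove that I can see anything subtler.

I can't assume that a recipe resting on one gene will suit six others, so the first run will include PBS and plain MH. If parent and mutants are already clear at 24 hours, I'll add separate tubes for earlier readings. Then I'll lock the conditions, rerun from fresh cultures and list every medium. Candidates will need complementation, flagellar counts by electron microscopy and swimming tests in 0.4% MH agar. I'll label the rest "no difference detected under these conditions."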